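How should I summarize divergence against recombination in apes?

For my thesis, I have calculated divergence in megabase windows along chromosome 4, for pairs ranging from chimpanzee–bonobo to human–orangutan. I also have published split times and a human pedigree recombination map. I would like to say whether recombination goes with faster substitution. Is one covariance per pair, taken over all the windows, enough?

Best answer: Run the calculation on the middle half of the chromosome as well, and be ready for the opposite sign. You might expect dropping the ends just to flatten the trend. However, they combine high recombination with slightly faster substitution, probably partly from GC-biased gene conversion, and that can conceal a negative relationship in between.

First confirm that your divergence profiles bend upward at the tips in older pairs, and try several boundaries near the bend. Then graph both sets of covariances against split time. Each slope estimates 2·Cov(substitution rate, recombination), provided the map is broadly conserved and ancestral diversity contributes similarly across pairs. For intervals, resample the same blocks in all pairs, since your comparisons with orangutan are nearly duplicates.

If the middle is negative and sinks further with time, its higher-recombination windows substitute more slowly. That fits more efficient purifying selection without proving it, so check exon density and GC content too. Present the two analyses separately. Other groups' results vary, so see whether your remaining chromosomes agree.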